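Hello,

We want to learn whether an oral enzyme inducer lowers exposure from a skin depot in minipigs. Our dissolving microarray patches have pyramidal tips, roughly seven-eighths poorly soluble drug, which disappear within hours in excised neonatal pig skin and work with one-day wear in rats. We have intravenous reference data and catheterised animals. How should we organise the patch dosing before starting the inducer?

Hello,

Everything you know about how long dosing takes comes from stand-ins for your real subject. If that subject responds later, stopping on their schedule makes delay indistinguishable from inability. Enzymologists see this when a mutant that bursts bacteria after a long lag is scored inactive in a run designed for the normal enzyme.

For you, the lag is the time until tips hydrate and leave the backing. Remove the patch sooner and plasma drug may vanish in every group, leaving no interaction to measure.

In living minipigs these tips can take days, probably because the skin supplies little water, and 24 hours can deliver below 1%. Pilot your final patch and dressing in minipigs for 24 hours, 48 hours and longer. Check for remaining tips, assay residual drug, and follow plasma past removal. Calculate absorption against your intravenous data, since load minus residue is only an upper bound. Dose the interaction study with the shortest tolerated wear that clears the tips, brings residue to a plateau and sustains exposure.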